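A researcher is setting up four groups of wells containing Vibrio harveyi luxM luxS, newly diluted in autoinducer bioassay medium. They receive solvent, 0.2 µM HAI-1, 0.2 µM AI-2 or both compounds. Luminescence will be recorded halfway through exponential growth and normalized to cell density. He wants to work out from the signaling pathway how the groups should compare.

Three receptors feed one relay, so total kinase activity is K = K(LuxN) + K(LuxPQ) + K(CqsS). Each signal only partly lowers its own term, and light rises steeply once K is low enough. A signal can thus achieve little alone yet matter in combination.

To predict, mark which terms are lowered at read time. Early HAI-1 lowers only the first. The scale is empirical: expect about 0.1% of AI-2's light alone, but roughly twice AI-2's light together. Later, endogenous CAI-1 may lower the third term and brighten HAI-1 wells. Evidence across laboratories is mixed, so check all four groups at both stages.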